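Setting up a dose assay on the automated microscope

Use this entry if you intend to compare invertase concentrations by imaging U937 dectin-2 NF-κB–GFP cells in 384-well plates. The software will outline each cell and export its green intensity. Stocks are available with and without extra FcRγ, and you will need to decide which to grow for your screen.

1. Pilot both stocks, because extra FcRγ boosts brightness and sensitivity but raises background and nearly halves dose information.
2. Image about 100,000 cells per stock over ten doses, including zero, to capture overlapping responses.
3. Bin intensities and maximize H(dose) + H(GFP) − H(dose, GFP) over dose probabilities, using H = −Σp log₂p. This gives channel capacity, which reflects overlap that EC50 misses.
4. Subsample at several sizes N and extrapolate to 1/N = 0, since small samples exaggerate capacity.
5. Grow the higher-capacity stock, even if its images look dimmer.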